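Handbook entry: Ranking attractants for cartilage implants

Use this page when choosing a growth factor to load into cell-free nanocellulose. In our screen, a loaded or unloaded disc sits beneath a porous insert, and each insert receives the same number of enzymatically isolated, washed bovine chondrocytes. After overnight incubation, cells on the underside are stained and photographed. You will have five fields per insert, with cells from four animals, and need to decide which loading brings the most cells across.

1. Use the counts directly. In weeks-long explant cultures, surface erosion may release cells and mimic recruitment. Reports are mixed, so check that if you move to explants. These inserts receive equal numbers of free cells and contain no cartilage to erode.

2. Count coded fields and average them per insert, then per animal and loading, because fields are not independent.

3. Subtract each animal's unloaded control to account for background migration.

4. Rank loadings by mean difference, with confidence intervals to show uncertainty. Higher counts here support greater migration.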